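A chromatin biologist would naturally assume that mapping MPP8, a component of the gene-silencing complex HUSH, maps the complex. But MPP8 also reaches the genome with other partners, and its signal can grow at sites that HUSH is leaving. The defining subunit, TASOR, must be measured as well.

A microbiologist might likewise infer a bile acid conversion pathway from several of its genes in stool. In short bowel syndrome, those genes appear even when the products are nearly absent, probably because bacteria without the pathway carry relatives of them. Both investigators have treated a shared feature as proof of one identity.

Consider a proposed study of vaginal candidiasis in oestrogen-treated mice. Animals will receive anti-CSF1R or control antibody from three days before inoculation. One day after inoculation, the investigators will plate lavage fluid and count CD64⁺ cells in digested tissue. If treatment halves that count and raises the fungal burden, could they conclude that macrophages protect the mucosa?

CD64 stands for macrophages here as MPP8 stands for HUSH, and the vaginal lining, like the shortened bowel, may hold unexpected carriers. There is one further difficulty: CSF1R determines what is removed, so the intervention needs checking along with the measurement. If another phagocyte bears both molecules, its protective work could be ascribed to macrophages.

The mouse tongue gives grounds for this suspicion. During acute candidiasis, about four days of blockade largely removes CD64-high Langerin⁺ dendritic cells, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells persist at roughly control numbers. The cause is unknown, and the vagina may differ again.

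The proposed result would thus show only that blockade impairs fungal control. Before naming a cell, the investigators should confirm that their digest releases epithelial populations, divide phagocytes by Langerin and CD11b, and test each subset for the dendritic cell factor Zbtb46. They should then compare absolute counts with and without blockade, in both infected and uninfected animals.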